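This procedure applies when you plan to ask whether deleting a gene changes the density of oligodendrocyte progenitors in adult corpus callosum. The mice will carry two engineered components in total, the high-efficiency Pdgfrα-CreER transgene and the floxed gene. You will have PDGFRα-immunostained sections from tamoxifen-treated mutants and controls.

Most people would simply count the stained cells, and here that is correct.

1. Read the genotype. This driver gives labeling too widespread for tracing when combined with Tau-mGFP, but these animals carry no reporter that could obscure cells.
2. Keep the efficient driver and verify deletion as usual. A weaker line would only leave more progenitors with the gene intact.
3. Sample matched regions so that densities are comparable. Count PDGFRα-positive cell bodies, divide by the area sampled in each mouse, and compare the genotypes.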